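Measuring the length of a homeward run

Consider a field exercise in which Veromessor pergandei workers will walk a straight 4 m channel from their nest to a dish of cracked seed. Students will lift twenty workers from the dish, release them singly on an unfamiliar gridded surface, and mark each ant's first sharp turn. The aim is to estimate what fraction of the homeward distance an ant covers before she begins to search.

A hasty estimate will come out too short if every wobble is counted as a turn, so the turn must be defined beforehand. It is also worth asking whether a real turn could lead to more directed travel. That happens when this species is taken from an L-shaped route with legs of 2–3 m. The ants turn roughly onto the inner leg's bearing and scatter only after a second turn. Here, however, a single straight channel joins nest and dish. There is no further leg for the cutoff to discard, and the first sharp turn is a reasonable marker of search.

The exercise can therefore follow the ordinary procedure.

1. Measure the channel's length, width and homeward bearing. The bearing tolerance is ±arctan(half-width/length), or about ±1.4° for a channel 4 m long and 20 cm wide.

2. Lay the route out on a plan of the grid, placing the dish at the release point. The expected nest position lies 4 m away along the homeward bearing.

3. Release each worker and trace her path until she has turned by more than 60° and kept to the change for at least 20 cm. Mark where that turn began.

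4. Record the distance and heading from the release point to the mark.

5. Check that the runs share a direction with the Rayleigh test, Z = nr², in which n is the number of workers and r is the mean resultant length of their headings. Compare the mean heading's 95% confidence interval with the homeward bearing, and give the interval's width.

6. Divide each distance by 4 m, and summarise these fractions with their mean and its confidence interval.

Report that mean as the fraction of the journey completed before search, using the first sharp turn as the students intended.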